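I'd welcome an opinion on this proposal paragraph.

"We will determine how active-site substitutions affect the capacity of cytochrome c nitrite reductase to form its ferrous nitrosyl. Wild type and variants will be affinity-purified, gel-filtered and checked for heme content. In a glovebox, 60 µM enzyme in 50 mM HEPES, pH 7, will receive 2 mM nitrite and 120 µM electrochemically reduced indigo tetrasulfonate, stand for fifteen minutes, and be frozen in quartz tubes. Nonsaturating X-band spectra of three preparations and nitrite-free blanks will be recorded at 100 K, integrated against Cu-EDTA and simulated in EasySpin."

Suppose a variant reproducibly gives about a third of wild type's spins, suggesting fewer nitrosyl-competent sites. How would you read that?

I'd start by asking how a variant with fully competent sites could reproducibly give a third of the signal. Missing heme is unlikely given the content check. Nonsaturating spectra and Cu-EDTA should count this spin-one-half species adequately, while ferric heme signals are largely broadened at 100 K and the blanks help exclude unrelated radicals. I therefore believe the spin count.

What those checks can't tell me is whether the incubation drove every capable site to the nitrosyl. Getting there from ferric enzyme and nitrite takes two electrons. The dye supplies 240 µM electrons against roughly 120 µM needed, assuming 60 µM active sites, which looks sufficient. But indigo tetrasulfonate is a mild reductant, with a midpoint of roughly −50 mV, and the solution becomes less reducing as it is consumed. Active-site substitutions can readily shift the potential of nitrosyl formation by altering charge and proton donation. For a two-electron step, a shift of roughly 40 mV could lower occupancy from 90% to 30% without disabling a single site.

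Timing could mislead in the same way. A variant with slower proton delivery might still be accumulating nitrosyl at fifteen minutes. With nitrite in large excess, any onward turnover could also drain the dye before freezing. Weaker nitrite binding worries me less at 2 mM, although a severe defect could contribute. All of these effects would repeat faithfully across preparations.

I would read the result as lower nitrosyl occupancy under these conditions, and I'm fairly confident that calling it fewer competent sites risks a wrong conclusion. My one change would be to replace the single incubation with a mediated titration at electrochemically maintained potentials, sampling both proteins for EPR once the signal is steady at each. Recovery toward wild type would indicate sites that are harder or slower to reduce. A persistently lower maximum would support fewer competent sites, provided catalytic current doesn't indicate that the nitrosyl is being consumed.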